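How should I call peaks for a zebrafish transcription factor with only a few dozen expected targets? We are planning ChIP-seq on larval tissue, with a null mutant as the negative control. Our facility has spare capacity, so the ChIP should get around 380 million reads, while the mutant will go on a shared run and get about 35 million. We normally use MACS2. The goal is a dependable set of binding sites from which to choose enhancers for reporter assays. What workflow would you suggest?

Call peaks on several random subsets of the ChIP as well as on the whole library, and compare them before choosing any enhancers.

The largest input does not always give the most complete list. For NLRC5, which has few sites in mouse T cells, MACS2 2.0.10 at its defaults finds only about half as many peaks in over 300 million reads as in subsets of 30 million, when the control is much shallower. Real sites are among those lost. Whether your factor and MACS version behave this way is something to test, as follows.

1. Draw five random samples of 30 million ChIP reads, each with a different seed. That size comes from NLRC5, so treat it as a starting point for fish.
2. Run MACS2 on all five and on the complete library. Keep the mutant control and the default settings (q = 0.05) identical across the six runs.
3. Intersect the coordinates, and pull out peaks that keep appearing in the samples but are absent from the complete run. Totals alone won't identify them.
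4. Test those sites in an independent biological replicate or by ChIP-qPCR against the mutant. All five samples inherit the same library artifacts, so their agreement is insufficient.
5. View the tracks at likely targets, where weak binding may still be uncalled.

If you suspect that the cutoff is hiding reproducible peaks, you can also rerun the samples at p = 0.001 with the to-large and no-model options and a shift size of half the estimated fragment length. Then filter every pair at an irreproducible discovery rate of 0.01, which still cannot prove completeness.

If the complete run holds every recurring peak, keep it and use all your reads. If it lacks recurring peaks that you confirm, pick your enhancers from a list built from the subsets.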